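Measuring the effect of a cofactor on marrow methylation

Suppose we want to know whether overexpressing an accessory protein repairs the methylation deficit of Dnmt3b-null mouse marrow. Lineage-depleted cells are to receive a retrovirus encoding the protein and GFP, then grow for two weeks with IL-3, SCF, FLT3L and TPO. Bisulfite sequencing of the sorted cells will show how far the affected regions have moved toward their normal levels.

The tempting baseline is fresh mutant marrow, but it overstates rescue. Dnmt3b-null cells cultured for two weeks with an empty vector have more methylation at their hypomethylated regions than fresh cells do. A protein that does nothing can therefore appear to repair part of the defect.

The proper baseline is a time-matched empty-vector culture. Divide the lineage-depleted cells among empty vector, the accessory protein, and wild-type DNMT3A1 as a positive control. Transduce them in parallel, culture them identically, and sort GFP-positive cells on the same day. Define the hypomethylated regions by comparing fresh mutant with fresh wild-type marrow, and score that fixed set in every arm. Then calculate:

Rescue = methylation with the candidate − methylation with empty vector.

The control reveals the background gain without preventing it. Strong rescue still stands out, but there is less room to detect a modest effect, so base the number of mice on the gap remaining between empty vector and wild type. Show fresh marrow as a reference, and credit the accessory protein only with its gain above the day-14 control.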